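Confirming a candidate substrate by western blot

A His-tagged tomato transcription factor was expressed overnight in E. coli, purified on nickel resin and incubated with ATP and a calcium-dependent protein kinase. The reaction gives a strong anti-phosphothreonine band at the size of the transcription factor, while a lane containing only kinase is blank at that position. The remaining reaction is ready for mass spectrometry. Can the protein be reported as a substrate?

Reporting it now could credit your kinase with phosphate added by E. coli, which can modify serine, threonine and tyrosine even on proteins lacking a kinase domain. Blot and map untreated protein from the same batch alongside the reaction. Divide each unsaturated phospho-signal by the substrate amount, then subtract the no-kinase value. Accept only a reproducible increase requiring ATP and active kinase, and only sites that appear or increase. Phosphatase pretreatment cannot replace this baseline, because real phosphate may survive it. How often this background occurs is unknown, so check your preparation.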